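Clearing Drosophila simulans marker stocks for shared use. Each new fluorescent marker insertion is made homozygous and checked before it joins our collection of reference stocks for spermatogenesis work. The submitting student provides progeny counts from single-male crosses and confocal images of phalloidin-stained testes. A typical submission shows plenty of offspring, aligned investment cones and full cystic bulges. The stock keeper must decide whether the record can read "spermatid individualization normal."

1. Enter such stocks as "fertile, cone movement apparently normal, individualization unresolved." Good cysts supply sperm, and cones can travel without enclosing anything, so even failure in about half the cysts can go unseen. How commonly this happens is unknown.
2. Submit testes from males aged two to four days, with parental controls, for transmission electron microscopy. This is the deciding step, because cross-sections show the membranes.
3. Choose central cysts with differentiated mitochondrial derivatives, the major one dark, since young cysts normally share cytoplasm. Darkening starts early, so check how many unfinished cysts qualify in simulans controls.
4. Record whether all 64 spermatids have their own membranes. Axonemes sharing cytoplasm mark failure.
5. Record retained cytoplasm in a separate column, because enclosure does not guarantee clearance.
6. Count each cyst once, across several males. Zero failures in n cysts gives a 95% upper bound near 3/n, which is optimistic if failures cluster.
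7. Approve the stock only if both defect fractions, calculated per male, match controls within a preset margin.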